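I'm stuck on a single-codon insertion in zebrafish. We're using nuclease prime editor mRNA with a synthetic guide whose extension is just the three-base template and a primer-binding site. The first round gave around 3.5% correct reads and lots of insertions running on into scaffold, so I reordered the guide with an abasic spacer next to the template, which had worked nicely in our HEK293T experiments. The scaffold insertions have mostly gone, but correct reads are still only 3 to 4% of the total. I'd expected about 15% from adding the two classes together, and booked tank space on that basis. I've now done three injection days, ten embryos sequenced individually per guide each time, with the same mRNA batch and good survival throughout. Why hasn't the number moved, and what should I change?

Most likely the missing homology arm is what limits your yield. In zebrafish embryos, an abasic spacer suppresses run-on with little or no gain in exact insertions, so you can't add the two classes together. With no homology in the template, the new three-base overhang still has to be captured by end joining, which can trim it or add bases. Early embryos rely heavily on polymerase theta-mediated joining, whereas HEK293T cells favour classical end joining, though whether that explains the difference is uncertain. Three consistent days make bad injections unlikely.

I'd add about 13 bases of downstream homology after the codon, giving the new strand something to anneal to. The guide then reads scaffold, homology template, codon template, primer-binding site. This can raise exact insertions severalfold, depending on the locus, and doesn't need the abasic spacer. Test two lengths, say 10 and 13, against your current guide, including a silent PAM change if necessary. Compare exact reads as a share of all reads, since their share of edited reads can rise without any more correct alleles. If neither helps, try Cas9 with an oligo donor.

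Also compare the full allele tables you already have. If deletions or other insertions rose as scaffold reads fell, that points to repair. If wild type rose, the modified guide may be less active, so compare both guides with ordinary Cas9 and raise the dose if needed. Check that the insertion disrupts the seed or PAM, since recutting would cap your yield.

Meanwhile, use the tanks you've booked, but plan on 3 to 4% until a new guide does better. That rate can still give a line, particularly if you rank F0s by fin clip or sperm sequencing and screen about 100 offspring each.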